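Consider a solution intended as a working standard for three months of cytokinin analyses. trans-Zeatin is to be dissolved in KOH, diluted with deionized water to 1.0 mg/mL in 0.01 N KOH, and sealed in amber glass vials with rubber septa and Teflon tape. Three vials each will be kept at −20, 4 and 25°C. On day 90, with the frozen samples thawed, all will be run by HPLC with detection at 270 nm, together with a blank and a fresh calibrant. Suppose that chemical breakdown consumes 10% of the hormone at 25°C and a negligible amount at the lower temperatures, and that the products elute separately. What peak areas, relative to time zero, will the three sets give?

Peak area follows the concentration of intact hormone, so we expect a loss only at 25°C. The frozen set could also read low if zeatin crystallised during freezing and stayed undissolved after thawing. However, 1.0 mg/mL is about 4.6 mM, and 10 mM KOH supplies roughly twice the base needed to convert it to its soluble anion. Freezing concentrates the base along with the hormone, and thawing restores the conditions in which it originally dissolved. Any solid should therefore redissolve once the vials reach room temperature and are mixed. The expectation holds: within injection error, the areas will be 100% at −20°C, 100% at 4°C and 90% at 25°C.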